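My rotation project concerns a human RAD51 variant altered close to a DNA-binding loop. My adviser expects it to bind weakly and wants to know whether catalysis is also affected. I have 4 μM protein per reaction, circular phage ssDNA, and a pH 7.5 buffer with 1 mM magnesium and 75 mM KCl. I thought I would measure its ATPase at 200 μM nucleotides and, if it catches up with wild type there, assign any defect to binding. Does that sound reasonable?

The two rates could meet because wild type has slowed down. Its ATPase declines once ssDNA exceeds the optimum, and at your 50 nucleotides per protomer, a variant with close to half the normal turnover could appear rescued.

Let peak position address the binding question. Center the experiment on 12 μM nucleotides, which is 3 per protomer, and run each protein at 0, 4, 8, 12, 16, 24, 40 and 120 μM with 1 mM ATP.

Your adviser's idea predicts that the variant will need more DNA to reach its highest rate. Should you see that, remeasure your protein stocks, since a concentration error also moves the peak. Then test binding by another technique and present the complete titrations. Should both peak together, with the variant lower and unimproved by further DNA, look beyond binding for the explanation.

With coinciding peaks, stay at that DNA concentration and collect triplicate rates from 5 μM to 1 mM ATP. Obtain both constants from v = kcat[E][ATP]/(Km + [ATP]), taking [E] as 4 μM protomers.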